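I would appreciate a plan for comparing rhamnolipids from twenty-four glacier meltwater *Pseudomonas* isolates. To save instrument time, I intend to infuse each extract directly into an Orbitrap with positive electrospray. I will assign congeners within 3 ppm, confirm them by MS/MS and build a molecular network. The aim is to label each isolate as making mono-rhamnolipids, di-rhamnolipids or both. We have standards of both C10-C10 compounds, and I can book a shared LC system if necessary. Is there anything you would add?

A table made straight from those spectra could credit isolates with di-rhamnolipids on the strength of artifact ions. If you also treated the lighter ions as fragments, you could remove their real main products.

In reversed-phase LC-MS with positive electrospray, an Arctic *Pseudomonas* gives weak di-rhamnolipid signals right under its same-chain mono-rhamnolipids. They appear in molecular networks, yet NMR of the purified peaks detects only mono-rhamnolipid. Loose rhamnose probably attaches to intact molecules in the source, although traces of real di-rhamnolipid are not excluded. The effect isn't established for your isolates or for infusion, but you shouldn't assume that they are exempt.

Mass accuracy, MS/MS and networking all describe ions that have already formed. The practical warning sign is retention time, which infusion cannot give you, so book the LC.

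1. Use infusion to shortlist extracts containing rhamnolipids. Note pairs that differ by 146.058 Da, and leave their assignments open.
2. Develop a reversed-phase gradient that resolves your two standards.
3. Run the standard mixture and the shortlisted extracts through the same source, at similar mono-rhamnolipid loading.
4. Overlay m/z 527.319 and 673.377, the sodium adducts of the C10-C10 pair. In the standard run, a small 673 signal under the resolved mono-rhamnolipid indicates that your instrument generates the heavier ion.
5. Make the same overlay for each extract, then repeat it for other pairs with identical chains. See whether each heavier ion has a separate peak.
6. Where you need a firm identity for the main component, purify it for NMR. One anomeric signal, near 4.6–4.8 ppm for the proton and 99–100 ppm for the carbon, marks a mono-rhamnolipid.

Assign your labels from the LC runs. Credit an isolate with di-rhamnolipid when it has its own peak at the standard's time. When the heavier signal is weak and found only under its partner, record mono-rhamnolipid production and flag the extra ion as a suspected artifact.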